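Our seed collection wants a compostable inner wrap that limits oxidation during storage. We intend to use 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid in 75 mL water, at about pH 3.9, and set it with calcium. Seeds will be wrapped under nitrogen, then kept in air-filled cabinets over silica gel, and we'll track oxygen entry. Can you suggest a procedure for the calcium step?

Pectin's poor resistance to water vapor is no obstacle in cabinets that dry. Think instead about what else your setting agent does to the solution. When binding relies on ionized acid groups, a reagent that lowers the pH toward their pKa works against itself. Calcium chloride, the default, would bring your mixture to roughly 3.5 and leave only half the pectin's carboxyls charged. More oxygen could reach the seeds, and you might abandon a workable wrap.

Choose the salt as deliberately as the dose. Equimolar propionate or acetate gives pH 4.4–4.8 and can make a better oxygen barrier, probably because calcium finds more sites to bridge. Dissolve 354 mg calcium propionate, which is 1.9 mmol, in 25 mL water. Add it gradually with hard stirring at 75 °C, continue for 30 minutes, cool, and confirm pH 4.4–5.0. Dry the films at 40 °C for 18 hours. The advantage hasn't held in every lab, so before committing seeds, test several films against ones made with 211 mg anhydrous chloride, at cabinet humidity and allowing for thickness.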